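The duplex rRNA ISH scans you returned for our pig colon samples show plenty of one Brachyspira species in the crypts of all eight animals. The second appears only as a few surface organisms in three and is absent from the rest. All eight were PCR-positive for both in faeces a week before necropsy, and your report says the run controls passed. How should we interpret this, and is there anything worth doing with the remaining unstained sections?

The first species may well have been the dominant crypt colonizer, but check against a genus probe before saying so. Passing run controls shows the assay worked, but not that the two probes are equally sensitive in your tissue. Organisms with little rRNA, or a field strain with a mismatch at the probe site, could be undercounted. The surface signals in three pigs are somewhat reassuring, provided they have convincing spirochaete morphology.

The second species could also really have been scarce, patchy or mainly luminal. That is compatible with the PCR, which detects small numbers shed from anywhere in the large intestine. A section samples only a few micrometres of one site, and processing removes much of the luminal content. Shedding may also have declined during the intervening week.

The spare sections are worth one run. I would include all eight pigs, since detection can vary between specimens, and stain consecutive sections with the first probe alone, a genus-level Brachyspira probe, the second probe alone and a negative probe. Use the detection label that worked for the first species throughout. Abundant signal can mask a weaker partner in a duplex, so if the second species now appears in crypts, the duplex underestimated it.

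In matching regions, compare the summed stained area of the two species with the genus area, using a few repeated genus sections to gauge sampling variation. If they agree, you can reasonably compare the species. Report any larger shortfall as unassigned, since it could be either species or another Brachyspira. Call the first dominant only where it clearly exceeds half the genus total.

Species-specific qPCR on scraped sections or fresh block scrolls would provide an independent check, ideally with amplicons under about 150 bases because fixation fragments DNA. Frozen necropsy mucosa or contents would be better still. A strong result with negative ISH would justify sequencing the probe site or targeting another rRNA region. Look up the original faecal Ct values too, as late values for the second species would largely explain the difference.

For now, report detection only: the first species in the crypts of all eight, and the second at the surface in three and not detected in the sections examined from five. These findings alone do not establish clearance or competitive displacement.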